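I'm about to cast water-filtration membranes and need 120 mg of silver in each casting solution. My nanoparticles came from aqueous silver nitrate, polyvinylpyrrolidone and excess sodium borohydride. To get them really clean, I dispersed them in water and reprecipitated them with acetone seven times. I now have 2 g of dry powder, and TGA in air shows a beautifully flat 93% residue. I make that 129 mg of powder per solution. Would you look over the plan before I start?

Measure the silver directly before casting, because 129 mg is only the minimum you could need. Borohydride ends up as sodium borate. Your water dissolves it, but your acetone can return it to the pellet, even on the seventh round. It then remains in the TGA pan and gives just as flat a plateau as silver does. If it formed a fifth of the crystalline material, you would underdose by roughly 15%. How often that happens is not well established, so test your own powder.

1. Run powder X-ray diffraction with copper radiation from about 5 to 90° 2θ. Inspect the region before the first silver line, near 38°, for borates such as tincalconite.

2. Fit every crystalline phase by Rietveld refinement. Polymer and amorphous borate will be left out, and silver's strong absorption may make its share look too small.

3. If the phases are silver and tincalconite, calculate a provisional silver fraction, w = R × S / (S + 0.69T). R is your 0.93, S and T are their respective weight fractions, and 0.69 is the proportion of tincalconite left once its water is gone.

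4. Whatever the pattern shows, digest an accurately weighed sample in nitric acid and determine silver by plasma emission, atomic absorption or thiocyanate titration. If you have time for only one measurement, choose this one. Your powder dose is 120 mg divided by the assayed fraction.

5. Set that fraction beside 0.93. If they agree within uncertainty, your original dose stands. If silver comes up short, have boron and sodium measured. Weight loss below about 200 °C may point to hydrate water, but seeing none does not clear the powder.

6. To get rid of any salt, ultrafilter, dialyse or centrifuge using only water, and reassay before dosing.

A water coagulation bath may wash borate out of the finished membranes, but it cannot make up for silver you never added.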